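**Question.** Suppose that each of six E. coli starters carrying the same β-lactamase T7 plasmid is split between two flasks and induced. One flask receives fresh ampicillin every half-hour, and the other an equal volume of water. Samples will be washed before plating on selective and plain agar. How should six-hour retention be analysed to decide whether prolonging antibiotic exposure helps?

**Model answer.** Drug carried onto plain agar might inflate apparent retention, but washing removes it.

The design recalls comparisons in which one alteration has two effects and the more visible is wrongly thanked. Weakening β-lactamase expression, for example, preserves ampicillin, yet can improve retention equally without it, probably because the marker costs less to make. That ambiguity requires a built-in difference in marker expression. Here each pair shares one strain and one construct, and only the drug supply is changed, so any systematic difference follows from that supply.

An ordinary paired analysis is therefore sufficient. Calculate each flask's retention as selective colonies divided by plain-agar colonies. Subtract the water value from the ampicillin value within each pair, and report the mean of the six differences with its confidence interval. A clearly positive difference can be credited to prolonged antibiotic exposure.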